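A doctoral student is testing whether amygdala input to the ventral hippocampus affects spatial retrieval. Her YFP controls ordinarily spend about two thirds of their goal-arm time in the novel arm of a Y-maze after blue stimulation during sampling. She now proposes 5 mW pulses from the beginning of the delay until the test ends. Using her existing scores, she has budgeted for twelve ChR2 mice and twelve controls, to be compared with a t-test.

**What could a quick reading of her t-test get wrong?**

It could call retrieval spared when neither group shows any preference. Delay-plus-test light can bring YFP mice to about 50%, although identical sampling light leaves them unaffected. She must first test controls against chance. If both groups sit there, the assay has failed.

**Why is twelve per group doubtful?**

That budget borrows a baseline from a different light schedule. She should provisionally expect 50–55%. With D = fraction removed × (control mean − 50), she needs roughly 16 × SD²/D² per group for 80% power at two-sided 5%. Even assuming 55%, total abolition and an SD of 10, that means 64 mice. At 50%, no number suffices.

**How can she find out whether the design is workable?**

Support for this risk is narrow, and visual distraction is only the suspected cause. She should cover the connectors and pilot tethered YFP groups under no light, sample light and her proposed schedule. Clear preference under the proposed schedule supplies her new baseline. Otherwise, she could consider novel-object recognition, which probes somewhat different memory processes.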